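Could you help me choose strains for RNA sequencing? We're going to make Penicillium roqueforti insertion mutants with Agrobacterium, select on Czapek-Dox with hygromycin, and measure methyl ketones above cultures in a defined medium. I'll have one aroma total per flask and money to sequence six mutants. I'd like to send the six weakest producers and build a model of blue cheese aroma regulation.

Find out how the weak producers grow before choosing, or your model could end up describing starvation. In Fusarium oxysporum, this kind of selection recovers some mutants that scarcely grow on the minimal medium alone. Whether Penicillium does likewise is unknown, but checking is cheap.

1. Purify each candidate and the parent from single spores, free of bacteria, on rich medium.
2. Wash the conidia and adjust them to 10^7/ml. Place widely separated 2 μl drops on potato dextrose agar and on Czapek-Dox without supplements or antibiotic.
3. Compare colony size and appearance with the parent after 7 days at 25°C.

For strains weak on both media, recalculate aroma per unit biomass. For those weak only on Czapek-Dox, start by trying ammonium instead of nitrate and adding amino acids, vitamins and nucleobases, together and then individually. Recovery of both growth and aroma points to a nutritional explanation.

Fill your six slots with low producers that grow normally, and confirm their genes by complementation or independent deletion before placing them in the model.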